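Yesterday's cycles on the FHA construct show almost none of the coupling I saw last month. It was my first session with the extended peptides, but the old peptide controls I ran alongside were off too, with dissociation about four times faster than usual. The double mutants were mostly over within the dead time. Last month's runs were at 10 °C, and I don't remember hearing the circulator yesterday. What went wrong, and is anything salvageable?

Most likely the circulator was off and you measured at room temperature. A fourfold increase in dissociation rate is reasonable for warming by 12 to 15 °C, and the shifted controls show that the extended peptides aren't the main problem. With the double mutants mostly finished within the dead time, you were fitting a small tail of signal, so the apparent loss of coupling is unreliable. Coupling can also change with temperature.

To check, run the old peptide with wild-type protein using yesterday's solutions, first at room temperature and then at 10 °C. Confirm that coolant is flowing, allow about 30 minutes for the cell to settle, and give loaded syringes five to ten minutes. Read the temperature at the cell, since a closed valve or airlock can leave it warm with the bath cold. If you recover yesterday's rate warm and last month's cold, you have your answer.

If it stays fast at a verified 10 °C, make fresh buffer and check the pH and salt, because phosphopeptide binding is sensitive to both. Next, compare the chase concentration with last month's and double it. The rate should stay the same, and a weaker chase last month could have allowed rebinding. After that, try fresh protein and peptide aliquots.

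The wild-type and slower single-mutant traces are salvageable as a rough comparison of old and extended peptides, provided the controls stayed steady through the session. Keep those with half-lives of at least two or three dead times and most of their expected amplitude, and label them as temperature unknown. Exclude the truncated double-mutant rates and any couplings calculated from them. Don't divide everything by four, because each variant can have its own temperature dependence.

Nothing here overturns last month's result. Repeat the complete cycles at 10 °C with both peptide lengths, starting with the control and then the fastest double mutant. If that is still too fast, run the whole cycle at 5 °C or get its coupling from equilibrium titrations. If coupling returns only with the old peptides, report it as specific to them, since adding residues or moving an end label away from the protein can change coupling even at similar affinity.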